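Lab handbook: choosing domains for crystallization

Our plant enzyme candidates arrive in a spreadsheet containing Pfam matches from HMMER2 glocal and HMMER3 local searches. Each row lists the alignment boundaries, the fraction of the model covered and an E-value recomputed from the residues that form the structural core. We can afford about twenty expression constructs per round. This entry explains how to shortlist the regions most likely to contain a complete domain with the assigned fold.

Reported matches to the wrong superfamily generally have more convincing core E-values in HMMER3 local than in HMMER2 glocal. Simply sorting the spreadsheet can therefore waste constructs on false HMMER3 matches.

1. Search structurally classified sequences against all of Pfam with both programs, and rescore them. Count hits outside each superfamily's full set of models as negatives, so that true relatives are not mislabeled.
2. For each program, compute FPR(t), the fraction of its reported negatives with core E ≤ t. Choose separate cutoffs giving the same target rate. This step matters most, because HMMER3 may need a value 100 to 1,000 times smaller.
3. Test both cutoffs on withheld superfamilies, since that range is only provisionally established.
4. Pair candidate hits to the same model that overlap by at least 90%. Do this before filtering, so that neither partner is lost.
5. Average (1 − FPR) × model coverage across both programs, evaluating FPR at each hit's E-value and scoring absent hits as zero. This demotes fragments.
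6. Order the highest-ranked candidates that pass their program's cutoff.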